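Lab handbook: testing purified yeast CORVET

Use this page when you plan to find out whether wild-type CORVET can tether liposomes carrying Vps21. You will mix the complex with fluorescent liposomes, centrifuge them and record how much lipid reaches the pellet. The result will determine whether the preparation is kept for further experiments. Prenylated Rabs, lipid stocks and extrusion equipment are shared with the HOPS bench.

The natural first move is to borrow HOPS liposomes. CORVET is much more selective, however, and can appear inactive on them. Unless your lipids already support strong Vps21-dependent tethering, proceed as follows.

1. Include 10 mol% PI3P, because it supports better tethering than 1 or 5 mol%. Whether it acts through specific recognition or by adding charge to a loosely packed membrane is undecided.

2. Complete the mixture with dilinoleoyl PC (37.6 mol%), PE (18), PS (4.4) and PA (2), soy PI (18), ergosterol (8), dipalmitoyl CDP-diacylglycerol (1) and fluorescent PE (1). Do not simplify it, since palmitoyl-oleoyl and PC/PE-only backgrounds fail despite high PI3P.

3. Prepare 100 nm liposomes with one GTP-loaded, prenylated Vps21 per 1,000 lipids. Incubate 0.17 mM lipid with 100 nM CORVET at 27 °C for 10 minutes, then spin. The recipe is known to work under these conditions.

4. Run buffer-only and Vps21-free controls to reveal background pelleting.

5. If nothing exceeds them, check the lipids, Rab loading and complex integrity before discarding protein. Keep preparations that clearly exceed both.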